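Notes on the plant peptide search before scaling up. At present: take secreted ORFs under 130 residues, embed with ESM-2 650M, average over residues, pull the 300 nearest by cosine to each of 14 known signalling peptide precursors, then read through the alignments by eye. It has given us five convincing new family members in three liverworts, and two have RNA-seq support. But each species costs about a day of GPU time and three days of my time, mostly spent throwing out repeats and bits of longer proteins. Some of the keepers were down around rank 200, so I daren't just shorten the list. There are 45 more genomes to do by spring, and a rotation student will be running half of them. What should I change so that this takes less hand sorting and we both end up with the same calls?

Keep the top 300, but automate the rejections you now make by eye.

- Before embedding, drop ORFs mostly overlapping transposons or coding exons of well-supported longer proteins, which also saves GPU time. Only flag low complexity, as real precursors can be repetitive.
- Pool hits across queries and species, cluster with MMseqs2, and review each cluster once.
- Build profile HMMs including your five new members, and sort by HMM match, peptide motif and cross-species conservation. Treat RNA-seq as a bonus.

Test this on the three finished liverworts, requiring all five keepers to survive. Also try Manhattan distance on the unnormalized embeddings, since cosine can bury divergent relatives. It may not help with your model and family, so switch only if the keepers move up. Then freeze the settings. Write a one-page accept, reject or unsure rubric with examples. Both of you should score the same 50 candidates blind, settle disagreements, and thereafter share only the unsure ones.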